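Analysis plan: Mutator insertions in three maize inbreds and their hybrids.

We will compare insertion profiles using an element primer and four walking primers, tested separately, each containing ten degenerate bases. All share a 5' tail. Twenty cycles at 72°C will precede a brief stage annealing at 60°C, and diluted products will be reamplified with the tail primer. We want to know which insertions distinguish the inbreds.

We will fix the 60°C stage at two cycles and score discrete bands as insertion junctions, without nesting. Counting genomic walker sites would wrongly predict overwhelming background, probably because background requires two inefficient walker primings while a junction requires one.

Each template will also receive both single-primer first rounds, reamplified identically. Faint smears are acceptable, but walker-only bands will trigger a repeat with one permissive cycle. Because support comes from one laboratory, we will check cloned bands for element sequence beyond the primer and confirm that hybrids display their parents' bands.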